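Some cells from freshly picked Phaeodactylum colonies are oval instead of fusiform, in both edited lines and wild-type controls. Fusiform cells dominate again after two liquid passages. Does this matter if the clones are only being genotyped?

No, it does not matter for genotyping, so go ahead. Phaeodactylum switches shape without any change in genotype. Growth on agar favours oval cells, while liquid culture favours fusiform ones in the common laboratory strains. Seeing the same reversible shift in wild type points to the plates rather than your edit.

You can genotype straight from the colonies without waiting for them to revert:

1. Patch each colony onto a fresh plate or into liquid first, so you keep a living stock.
2. Suspend a pinhead of cells in about 20 µl of lysis buffer, such as TE with 1% Triton X-100. Oval cells are sticky, so pipette well and avoid carrying over agar.
3. Heat at 95 °C for 10 minutes, dilute about fivefold in water and spin down the debris.
4. Use 1 to 2 µl in a 25 µl PCR, alongside wild-type and no-template controls. If it fails, try a further tenfold dilution, as too much material is a common cause.

What can affect the result is that primary edited colonies are often mosaic, regardless of cell shape. Restreak promising ones and genotype a few subclones, dispersing the cells well because ovals tend to clump. Also confirm that you have accounted for both alleles, since a large deletion can remove a primer site and make a clone look homozygous. A heterozygous SNP within the amplicon is a handy check.

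If you later compare phenotypes, give all lines the same two or three liquid passages first, because the morphotypes differ physiologically.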